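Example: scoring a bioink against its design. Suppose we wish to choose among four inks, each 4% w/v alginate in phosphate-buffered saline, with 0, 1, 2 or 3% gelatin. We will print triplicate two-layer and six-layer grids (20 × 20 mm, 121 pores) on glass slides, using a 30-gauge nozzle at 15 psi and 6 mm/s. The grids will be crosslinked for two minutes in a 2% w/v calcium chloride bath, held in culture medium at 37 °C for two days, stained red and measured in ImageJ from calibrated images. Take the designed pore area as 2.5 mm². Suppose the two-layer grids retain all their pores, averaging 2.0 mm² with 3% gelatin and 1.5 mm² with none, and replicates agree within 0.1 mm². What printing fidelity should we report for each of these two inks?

We should report 80% fidelity for the ink with 3% gelatin and 60% for alginate alone, defining fidelity as measured pore area divided by designed pore area. The calculations are 2.0/2.5 and 1.5/2.5. Agreement within 0.1 mm² corresponds to four percentage points, well below the 20-point gap, and since every pore survives, neither average is biased by missing pores.

Might the calcium bath have produced these numbers? Alginate can contract as it gels and swell again in medium, so the final dimensions do include some change after printing. However, both inks contain the same amount of alginate and receive the same bath and incubation, so much of that change is shared. The grid spacing is roughly 1.8 mm, and the pores are about 1.41 and 1.22 mm across, implying strand widths of roughly 0.4 and 0.6 mm. To create that gap, the same two-minute bath would have to leave one ink's strands about half as wide again as the other's, which is unlikely. Moreover, crosslinking is part of making the scaffold, and the finished scaffold is what we want to match the design.

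The straightforward explanation is that gelatin thickens the ink, so less material spreads into the pores before the alginate sets. We record 80% and 60% as the two-layer fidelities after crosslinking and two days in medium, with 3% gelatin the better of the two inks.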